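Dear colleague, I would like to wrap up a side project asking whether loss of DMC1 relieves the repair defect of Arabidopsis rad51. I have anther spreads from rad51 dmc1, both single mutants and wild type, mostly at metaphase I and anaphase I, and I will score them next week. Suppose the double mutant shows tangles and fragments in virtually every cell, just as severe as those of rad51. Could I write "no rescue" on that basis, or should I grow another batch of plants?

The deciding detail is that your double mutant would be just as badly damaged as rad51 in meiosis I. That is how Arabidopsis rad51 dmc1 behaves, and it is enough to show that rescue has failed.

Later stages become necessary when a second mutation makes the first division look better. In male mnd1 dmc1, for instance, a large minority of cells have apparently intact univalents, yet almost every cell has fragments in the second division. There you must examine spreads after sister separation before saying anything in favour of repair. In your case there would be no apparent improvement to verify. The first division can understate damage, but the fragments that it does show are real.

I would proceed with the slides you have.

1. Select well-spread cells from metaphase I to anaphase I, using the same staging criteria for every genotype.
2. Check the controls. Wild type should have five bivalents at metaphase I, dmc1 should have ten intact univalents, and rad51 should show tangles and fragments.
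3. Record fragments and links in each cell, along with how severe they are. Do not mistake an uneven split of whole univalents, as you will see in dmc1, for breakage.
4. Compare rad51 dmc1 directly with rad51, considering both the fraction of damaged cells and the extent of the damage. Confirm that the double mutant has no class of cleaner cells resembling dmc1.
5. Present the counts with representative images of the two fragmenting genotypes at matching stages.

If the scores come out as you suppose, there is no need to sow more plants or hunt for anaphase II. Write that removing DMC1 does not rescue the chromosome fragmentation of rad51 in male meiosis, and close the project.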